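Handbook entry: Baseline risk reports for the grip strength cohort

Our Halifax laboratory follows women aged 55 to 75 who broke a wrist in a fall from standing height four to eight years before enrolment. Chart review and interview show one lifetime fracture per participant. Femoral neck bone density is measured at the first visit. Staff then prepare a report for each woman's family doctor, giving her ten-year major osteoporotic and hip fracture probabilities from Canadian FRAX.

The natural first move is to answer yes to prior fracture and report what FRAX returns. For this cohort, that is correct.

1. Read the fracture history, because the calculator cannot see site or number. With fractures over two years old, it underestimates major fracture risk after a clinical vertebral fracture or at least two qualifying fractures, calling for a factor of 1.3. At least two also call for 1.7 on hip risk. Our participants each have one wrist fracture, so neither factor applies, just as neither would for a lone old hip fracture.
2. Enter femoral neck density and the clinical risk factors, with prior fracture set to yes. That answer adequately represents a single old low-trauma wrist fracture.
3. Copy both probabilities into the report unchanged, since raising them would overstate risk.
4. Compare them with the usual thresholds of 20% for major fracture and 3% for hip fracture, so the doctor has a reference. A woman scoring 16.5% and 2.3% is reported as below both.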